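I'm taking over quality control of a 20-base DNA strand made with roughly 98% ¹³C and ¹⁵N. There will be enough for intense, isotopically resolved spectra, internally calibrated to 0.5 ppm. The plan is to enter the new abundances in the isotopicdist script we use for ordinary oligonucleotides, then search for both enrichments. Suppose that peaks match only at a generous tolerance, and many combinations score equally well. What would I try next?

The obvious thought is that noise is flattening the fit, but with intense peaks I can put that aside.

I notice that the script has earned our trust on one kind of sample and is about to be used on a very different kind. Changing a model's inputs doesn't necessarily update the approximations underneath. If I then relax the comparison until the model passes, I throw away the detail I needed.

That detail here is the 6.3 mDa between the carbon and nitrogen isotope shifts. A tolerance of even 2–5 ppm can leave a valley of wrong combinations. I might decide that our spectrometer can't separate the two enrichments when the limitation is in the software.

For almost fully labeled peptides, isotopicdist with only abundances edited can be more than 5 ppm wrong, and for proteins more than 15 ppm. Its natural-abundance Fourier setup is probably the reason. There isn't much evidence, and extending it to DNA is my suspicion, so I'll test it before booking more instrument time.

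I'll add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and compare that with the script's output at 100%. A gap of several ppm would implicate the script. Then I'll move to direct centroids from emass, require it to pass that test well within 1 ppm, and repeat the search with 1 ppm matching.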